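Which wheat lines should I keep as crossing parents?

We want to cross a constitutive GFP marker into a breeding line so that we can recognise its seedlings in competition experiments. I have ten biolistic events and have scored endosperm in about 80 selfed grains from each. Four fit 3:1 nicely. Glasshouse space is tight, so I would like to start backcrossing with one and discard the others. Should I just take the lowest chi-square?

Don't discard anything yet. Your marker has to work in seedlings, and so far you have only looked at endosperm. Bombarded wheat can have glowing endosperm beside an embryo that stays dark, constitutive promoter or not. The shortfall averages something like 10%, but it is concentrated in certain events and is sometimes total. A beautiful 3:1 fit won't protect you from backcrossing a useless marker.

Slice grains from each candidate, dark ones included, and sprout the embryo ends in numbered wells. Write down the endosperm and seedling scores side by side. Then divide the number positive in both by the number with positive endosperm, and rank your events on that fraction. With no failures among n positive grains, the 95% upper limit on failure is about 3/n, so you need 60 to get down to 5%.

Cross visibly fluorescent plants from several good events, and look at the seedlings again after each cross. The 10% comes from just one variety and construct, so your material could behave better or worse.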